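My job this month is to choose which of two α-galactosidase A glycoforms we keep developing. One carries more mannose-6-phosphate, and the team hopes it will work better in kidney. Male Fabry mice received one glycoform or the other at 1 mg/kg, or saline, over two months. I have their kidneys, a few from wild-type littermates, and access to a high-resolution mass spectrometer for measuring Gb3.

The decision that matters most is what I add together. Kidney Gb3 with one or two extra ceramide hydroxyls barely moves under enzyme treatment, and it may make up around half the untreated total. Including it would hand both glycoforms the same large remainder and shrink their apparent fold difference. I'll rank them on non-hydroxylated Gb3.

First, I still need to acquire all three classes, from about C16 to C26 with unsaturated forms. I'll scan m/z 750–1600 in positive mode and extract protonated ions within 2 ppm. My anchor is non-hydroxylated d18:1/16:0 at neutral mass 1023.67, plus 15.9949 Da per extra hydroxyl. Should I switch to sodium adducts, potassium adducts could imitate hydroxylation within 0.021 Da.

Next, I'll build the species list from pooled extracts of saline and treated kidneys, assigning classes by structure before I compare groups. Each species gets quantified against the internal standard and divided by protein, and each mouse gets three class sums.

Then I'll take natural logs of the non-hydroxylated sums, calculate the difference between glycoform means with its confidence interval, and exponentiate. That ratio of geometric means is my headline. Beneath it goes 100 × treated/saline for every class and the total, because I mustn't call a kidney cleared while hydroxylated substrate remains.

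What could undermine this? The pattern rests on few animals, and the improved discrimination is an arithmetic expectation that hasn't been demonstrated. I'll check that our hydroxylated classes sit near saline, then regroup by chain length and unsaturation to see whether either explains the response better. The wild-type kidneys will show normal Gb3 levels. If both glycoforms reach that baseline in the responsive class, I need a lower dose to rank them.

Finally, I should warn the team that a high residual total doesn't prove poor kidney delivery. Poor hydrolysis and inaccessible cells are both possible explanations.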